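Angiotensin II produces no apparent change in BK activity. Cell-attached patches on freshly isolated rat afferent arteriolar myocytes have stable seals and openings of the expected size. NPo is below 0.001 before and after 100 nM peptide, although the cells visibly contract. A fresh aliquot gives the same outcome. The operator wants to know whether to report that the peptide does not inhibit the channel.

Records like these can arise when two effects oppose each other in a nearly silent patch. Angiotensin II raises calcium, which activates BK channels, while signaling through phospholipase A2 and 20-HETE inhibits them. Depolarizing the patch leaves that conflict in place. Chelation or store depletion could in principle suppress the inhibition itself, because cytosolic phospholipase A2 requires calcium.

The remedy is to establish high calcium with ionomycin before giving the peptide.

1. Use a pH 7.4 bath of (mM) 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose, and a pH 7.4 pipette solution of 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES.
2. Record resting activity at room temperature with the pipette at 0 mV.
3. Introduce 1 µM ionomycin and obtain a steady plateau. Expect roughly an order of magnitude more activity, which is still sparse.
4. Introduce 100 nM angiotensin II in the continued presence of ionomycin. Start with three to five minutes per stage and lengthen until adjacent segments match.
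5. Find NPo = Σ(j × t_j)/T, where j channels are open for time t_j within duration T. The fraction inhibited is 1 − NPo(peptide plus ionomycin)/NPo(ionomycin).
6. Verify by imaging that the peptide raises calcium no further. Include peptide-only cells and ionomycin-plus-vehicle rundown controls, and inspect opening amplitudes for shifts in the unclamped membrane potential.
7. Pretreat separate cells with 1 µM losartan, 10 µM 17-ODYA or 20 µM AACOCF3 to block the receptor, 20-HETE synthesis or phospholipase A2, respectively. Each should largely prevent inhibition relative to its own blocker-plus-ionomycin plateau.

Supporting data are few, so retain these controls. Report any decrease as inhibition during imposed calcium elevation, because the procedure does not establish its physiological magnitude.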